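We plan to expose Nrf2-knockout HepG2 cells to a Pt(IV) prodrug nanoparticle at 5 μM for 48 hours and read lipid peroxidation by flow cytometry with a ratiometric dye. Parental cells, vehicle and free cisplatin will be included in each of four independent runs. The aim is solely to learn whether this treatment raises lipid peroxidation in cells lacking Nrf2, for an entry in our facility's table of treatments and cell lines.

A missing knockout response becomes hard to interpret when it is used to argue that a prodrug acts through the deleted gene. The knockout may take up or activate less drug, so that argument needs uptake and release measurements in both genotypes. Our question is only whether peroxidation rises in these cells under this treatment. The answer holds whatever its cause, so the ordinary comparison with vehicle is sufficient.

1. We will gate single, live cells by the same rules in all samples and calculate each well's median ratio of oxidised to unoxidised dye signal.
2. We will average replicate wells within each run, making the independent run the unit of analysis.
3. We will tabulate vehicle baselines for both lines. The knockout is expected to start higher, so it will be compared with its own vehicle wells.
4. We will confirm that the nanoparticle raises the parental signal, which shows that the batch and stain are working. Runs failing this control will be repeated.
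5. We will examine the knockout's cisplatin response as a routine check that its signal has room to rise. The strength of that response differs between labs, so we will read it from our own plates and check for dye saturation should it be absent.
6. For each run, we will take the logarithm of the knockout's nanoparticle value divided by its vehicle value. We will calculate the mean and its 95% confidence interval using the t distribution, then convert both back to fold changes.
7. We will report that estimate with the baseline, dose and exposure time, as a statement about lipid peroxidation alone.

An interval wholly above one will be entered as an increase. Otherwise, we will enter that no increase was detected, give the interval, and consider the question answered.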